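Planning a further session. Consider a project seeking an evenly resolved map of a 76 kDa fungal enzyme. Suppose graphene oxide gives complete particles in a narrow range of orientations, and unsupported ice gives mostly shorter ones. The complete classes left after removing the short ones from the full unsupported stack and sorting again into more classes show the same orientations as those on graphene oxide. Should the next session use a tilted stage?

It should. Unsupported data can spare a tilted session when they conceal intact particles with new views, as they do for human kinesin-binding protein. Those particles are recovered by excluding partial classes and repeating 2D classification more finely, then merged with the graphene oxide set.

Here that search yields only duplicate views, so merging would leave the same directions empty. Tilting changes the viewing directions and, despite its cost in signal, can improve maps below 100 kDa. Collect a trial set at 30–35°, and extend it if directional resolution improves.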